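How much can position tell us about identity? On blots of leaf extract, omitting reductant can bring up a band near 50 kDa that resembles the target protein linked to a partner. It is probably nonspecific signal on the abundant enzyme Rubisco, arising by an unknown mechanism.

Similarly, extracts of the fungus Trichoderma can give a chromatography spot level with the plant hormone auxin. Yet the spot may stain another colour and weaken when auxin's precursor is supplied. In both cases, something else occupies the expected place.

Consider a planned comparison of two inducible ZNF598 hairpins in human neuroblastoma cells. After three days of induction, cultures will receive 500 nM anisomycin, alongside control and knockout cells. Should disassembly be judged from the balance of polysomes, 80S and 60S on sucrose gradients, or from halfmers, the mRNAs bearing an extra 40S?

A halfmer is also recognised by where it travels, and such signals collect everything that travels alike. Splitting remnants are the expected occupants, while queued initiation complexes are possible, unproven companions. If an unchanged halfmer signal supplied half the score, a perfect hairpin would read as only 50% effective.

Choose the first approach. Anisomycin generates halfmers even in ZNF598 knockouts, but their polysomes stay higher, and both 60S and 80S lower, than in stressed controls. Include 80S, although simple splitting would not predict it.

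For each peak, subtract its unstressed share of ribosomal absorbance from its stressed share. If, for illustration, 80S gains 12 points in controls, 2 in knockouts and 4 with a hairpin, inhibition is 100 × (12 − 4)/(12 − 2), or 80%. Repeat for polysomes and 60S, and provisionally average those with well-separated controls.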